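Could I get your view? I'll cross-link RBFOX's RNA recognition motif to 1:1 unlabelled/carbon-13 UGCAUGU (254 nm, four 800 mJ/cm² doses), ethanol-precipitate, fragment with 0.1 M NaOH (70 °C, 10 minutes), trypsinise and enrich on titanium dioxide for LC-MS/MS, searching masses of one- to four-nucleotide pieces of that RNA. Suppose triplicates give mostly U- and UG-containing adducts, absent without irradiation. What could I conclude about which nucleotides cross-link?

Irradiation dependence and paired light and heavy signals would establish that the adducts are photoproducts containing the supplied RNA. Their masses, however, describe composition after processing, which need not identify the base that originally reacted.

The first concern is cytosine. Photoaddition that saturates its 5,6 double bond makes it deaminate far faster than intact cytosine, and 0.1 M NaOH at 70 °C could convert much of such an adduct to the corresponding uracil product. This adds 0.984 Da and gives exactly the composition of a genuine U adduct. Both nucleotides have nine carbons, so the carbon-13 spacing is also identical. A cross-link at C3 could therefore appear as U, and a G2–C3 fragment as UG, reproducibly and only after irradiation. Uridine is generally more photoreactive and occurs three times here, so much of the U signal is probably genuine. Nevertheless, the scarcity of C adducts cannot show that C3 fails to react.

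The second concern is localisation. A UG composition fits U1–G2, U5–G6 or G6–U7, and either base could carry the linkage while the other is merely an uncleaved neighbour. This matters for RBFOX, where guanines as well as U1 stack against aromatic residues. Every G in this sequence adjoins a U, so even substantial guanine cross-linking could yield mostly U-containing fragments.

The supported conclusion is that the protein cross-links to this RNA and that the recovered fragments mainly have U and UG compositions. Uridine probably contributes, but the result neither assigns positions nor excludes G or C. Assigning them requires RNAs labelled at individual positions, particularly C3, G2 and G6, ideally with a parallel nuclease digestion near neutral pH. A U-mass adduct carrying the C3 label would directly reveal deamination.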